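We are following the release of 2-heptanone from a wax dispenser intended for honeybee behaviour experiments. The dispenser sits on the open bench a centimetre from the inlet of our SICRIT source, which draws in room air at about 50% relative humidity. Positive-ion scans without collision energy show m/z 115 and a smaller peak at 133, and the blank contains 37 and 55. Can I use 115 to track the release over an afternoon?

Go ahead and track 115 as protonated 2-heptanone, with 133 as its hydrate. Small ketones can fragment almost completely in this source when the gas holds only a few ppm of water, because m/z 29, probably N₂H⁺, then protonates them very energetically. Your inlet draws humid room air, and the 37 and 55 in your blank show that water clusters are available for gentle protonation. You therefore need no added humidifier or fragment-based assignment. Keep the position and room conditions steady, subtract the blank and check a standard periodically for drift.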